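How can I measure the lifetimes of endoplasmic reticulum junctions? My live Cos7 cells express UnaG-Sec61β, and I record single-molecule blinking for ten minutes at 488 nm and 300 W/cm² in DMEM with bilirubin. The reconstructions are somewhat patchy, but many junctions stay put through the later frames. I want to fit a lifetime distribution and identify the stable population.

Record again before fitting, because that illumination can freeze unprotected cells and create "stable" junctions. Use phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose. At the last moment, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Scavenging oxygen protects the cells, while UnaG keeps blinking and switches off about five times more slowly, giving more photons to fill your gaps. Cells can survive hours after 15 minutes' exposure, but normal physiology is unproven, so compare their movement with that of unilluminated neighbors.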